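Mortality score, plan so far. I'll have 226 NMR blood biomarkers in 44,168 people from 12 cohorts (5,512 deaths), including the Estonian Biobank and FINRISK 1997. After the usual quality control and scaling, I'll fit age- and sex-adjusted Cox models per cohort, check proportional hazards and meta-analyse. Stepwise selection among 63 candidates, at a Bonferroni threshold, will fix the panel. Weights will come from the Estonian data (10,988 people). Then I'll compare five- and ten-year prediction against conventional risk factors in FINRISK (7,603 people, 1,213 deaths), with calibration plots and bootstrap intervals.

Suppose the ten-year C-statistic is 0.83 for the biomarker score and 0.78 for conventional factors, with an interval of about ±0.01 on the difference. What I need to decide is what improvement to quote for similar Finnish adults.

I'll start with a molecule in a FINRISK tube. After the draw it waits among living blood cells, which consume glucose and release lactate. It is then separated, frozen for years and thawed for NMR. Some small metabolites drift and some lipoproteins change, so what I measure is an imperfect record of the circulating state.

Could that manufacture an advantage? Handling would have to track who dies over the following decade, beyond what age and sex reveal. In a population survey, samples are collected under a common protocol before outcomes are known, so that link should be weak. The weights also come from Estonia, so they cannot learn Finnish freezer quirks. Handling noise is more likely to blunt discrimination than to add 0.05, although fresh clinical samples would need their own calibration.

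The same measurements do get used twice, which gives me more pause. FINRISK supplies about 22% of the deaths in the meta-analysis that selects my panel, so it is not a wholly untouched test set, and bootstrapping a fixed score will miss that optimism. But I am choosing among only 63 candidates at a stringent threshold, with 78% of deaths coming from elsewhere, and fitting no biomarker weights in FINRISK. Its influence is mostly on whether a few borderline markers get in, and those contribute little. My rough estimate of the optimism is a few thousandths, far short of the observed gap. Repeating selection without FINRISK would be an inexpensive confirmation.

I would quote an improvement of about 0.05 in the ten-year C-statistic, from 0.78 to 0.83, with an interval of roughly 0.04 to 0.06, for similar Finnish adults measured on this platform. I would state that the weights were derived externally and that FINRISK contributed to marker selection, without discounting the figure.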